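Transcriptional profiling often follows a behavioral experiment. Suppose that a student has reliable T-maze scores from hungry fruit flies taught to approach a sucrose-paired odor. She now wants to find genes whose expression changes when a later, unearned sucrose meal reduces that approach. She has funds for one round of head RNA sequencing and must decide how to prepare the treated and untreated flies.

She should serve the sucrose in agar vials like the starvation housing, without added odor, for five minutes at three hours after training. Controls get plain paper. Sugar given in the maze, or with a novel odor, leaves memory intact, so she would be profiling feeding without the intended behavioral change. Vials work even after vial training, so context mismatch is not the cause. Because support comes from one laboratory, she should confirm lower choice scores in sibling groups before sequencing, and include untrained, sugar-fed flies to identify feeding responses.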